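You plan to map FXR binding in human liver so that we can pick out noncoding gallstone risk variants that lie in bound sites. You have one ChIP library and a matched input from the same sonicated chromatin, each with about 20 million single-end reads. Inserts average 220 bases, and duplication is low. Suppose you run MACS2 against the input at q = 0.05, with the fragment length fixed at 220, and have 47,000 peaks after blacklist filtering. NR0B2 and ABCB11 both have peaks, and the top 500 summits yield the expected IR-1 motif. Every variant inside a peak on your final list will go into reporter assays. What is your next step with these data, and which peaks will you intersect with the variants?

Low duplication, peaks at NR0B2 and ABCB11, and IR-1 at the strongest summits all suggest that the immunoprecipitation worked. The fragment length matches your inserts, and the matched input and blacklist should handle most copy-number and repeat artifacts. It is tempting to intersect all 47,000 peaks now.

If many reporter constructs later proved to come from unbound DNA, I would look first at the bottom of that list. Your positive controls vouch for roughly the top one percent, whereas variants can land anywhere in the ranking. Twenty million reads extended to 220 bases give only about 1.6-fold background coverage, so a marginal peak may rest on around ten fragments, judged against an equally sparse input.

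The q-value would protect you if background followed the Poisson model MACS2 assumes, but real libraries are often lumpier, and you have no replicate to expose chance pileups. That makes an unreliable tail plausible, although the peak count alone doesn't prove one. Keeping only the top few thousand would discard real sites arbitrarily, and requiring IR-1 would lose tethered or degenerate binding.

Your equal library depths offer a cheap way to measure the problem. Peaks called in the input against the ChIP cannot reflect FXR enrichment, so their number roughly estimates how often noise passes each threshold. This won't reveal open chromatin that precipitates nonspecifically, but such regions should lack motifs centered on their summits.

So I would next rerun MACS2 with ChIP and input swapped, using identical settings and blacklist. Find the loosest p-value cutoff at which swapped peaks number no more than five percent of your real calls, and intersect the variants with the peaks passing it, even if that is all 47,000. As one check before cloning, confirm that the weakest retained peaks, as a group, still show central IR-1 enrichment. I am fairly confident this gives a defensible list, but much less sure how far it will shrink.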